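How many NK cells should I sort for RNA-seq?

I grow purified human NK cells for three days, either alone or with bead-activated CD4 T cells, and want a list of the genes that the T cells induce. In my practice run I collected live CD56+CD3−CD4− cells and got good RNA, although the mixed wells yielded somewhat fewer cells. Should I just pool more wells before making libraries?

Fix the sort gate before pooling. NK cells kept with activated T cells can pick up CD3 and become CD4-dim, so you are sending real NK cells to waste, probably those whose response you want. Sequencing cannot recover them. Check NK purity, label with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash before mixing. Sort live, single, CFSE-positive cells from both conditions, confirming CD56 and allowing CD3 and dim CD4. The loss varies, so record how many labelled cells your old gate would reject.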